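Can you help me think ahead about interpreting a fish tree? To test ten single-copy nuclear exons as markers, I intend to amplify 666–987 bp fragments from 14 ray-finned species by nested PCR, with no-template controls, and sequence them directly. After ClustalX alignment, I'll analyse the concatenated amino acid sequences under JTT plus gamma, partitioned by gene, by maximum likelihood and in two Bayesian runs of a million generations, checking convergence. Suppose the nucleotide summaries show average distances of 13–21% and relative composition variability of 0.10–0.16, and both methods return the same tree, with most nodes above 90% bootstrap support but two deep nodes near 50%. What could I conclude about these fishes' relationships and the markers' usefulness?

I start from what the tree responds to, which is shared amino acid states. Ancestry produces those, but so can similar base composition, because GC-rich genomes favour residues such as alanine, glycine and proline. Could that be grouping these fishes? Most compositional variation in conserved exons lies at third codon positions and disappears on translation. To create strongly supported false groups, the remainder would have to push many residues the same way in unrelated lineages across several genes. Nucleotide composition variability of 0.10–0.16, with moderate distances of 13–21%, gives me little reason to expect that, so I consider it an unlikely explanation for the tree.

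I also wonder whether every sequence is the same gene, given the teleost genome duplication. Nested PCR could recover different paralogues in different species, and clean no-template controls would not reveal that. However, these loci were chosen as single-copy, and coamplified copies would usually give mixed direct reads. An occasional hidden paralogue is unlikely to dictate a ten-gene result, and the individual gene trees would help expose one.

If the markers carried little signal, I would expect weak support throughout. Instead, roughly 2,200–3,300 amino acid positions resolve most nodes. Agreement between the two methods shows that the result is stable to the method of inference, although they share the same data and model. Two weak deep nodes are what I would expect from short, ancient branches with few informative changes.

I would conclude that these exons are useful markers across the sampled ray-finned fishes, and accept the nodes above 90% as well-supported hypotheses of relationship. I would show the two nodes near 50% as unresolved, even if their Bayesian probabilities are high. They establish neither a simultaneous radiation nor a failure of the markers, and resolving them will probably take more loci and additional species that break up long branches.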